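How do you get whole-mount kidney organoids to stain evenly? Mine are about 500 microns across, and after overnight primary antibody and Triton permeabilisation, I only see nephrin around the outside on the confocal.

Most likely the antibody isn't reaching the centre, since overnight is short for 500 microns. An uncleared organoid also scatters too much light to image much beyond 50–100 microns, so I'd lengthen the incubations and clear the tissue.

1. Fix in 4% PFA for 30–60 minutes at 4°C and wash well. Heavy fixation slows penetration.

2. Block and permeabilise overnight in PBS with 0.5% Triton and 5% donkey serum, assuming donkey secondaries.

3. Incubate in primary for three days at 4°C with rocking, in the same buffer with 0.02% azide. Use 300–500 µL for a few organoids, because outer podocytes can soak up the antibody.

4. Wash in PBS with 0.1% Triton for a day, with at least four changes.

5. Give the secondary two days, at about 1:400 with DAPI, and wash as before. Far-red dyes image best at depth.

6. Dehydrate through graded ethanol into dry absolute ethanol, then clear in ethyl cinnamate, using glass or polypropylene because it attacks polystyrene. Fructose-glycerol clears less strongly but is better for preserving fluorescent proteins.

7. Mount with a spacer, check that your objective has enough working distance, and increase laser power with depth.

To identify the cause first, cryosection an organoid you've already stained and image a central section. If nephrin is present in the middle, the problem was optical. If it's absent, restain the neighbouring section. New central signal means poor penetration, while a centre that stays negative probably lacks podocytes. That is quite plausible, as nephrons often form peripherally around a stromal or necrotic core. Podocalyxin or WT1 staining will help confirm it, and fragmented nuclei suggest cell death.

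If penetration is still poor, remove any surrounding Matrigel before fixation, double the primary concentration and incubate at room temperature. Failing that, halve the organoids or stain 100–150 micron vibratome sections. Keep one without primary in the next run, because dead cores autofluoresce and can look like success.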